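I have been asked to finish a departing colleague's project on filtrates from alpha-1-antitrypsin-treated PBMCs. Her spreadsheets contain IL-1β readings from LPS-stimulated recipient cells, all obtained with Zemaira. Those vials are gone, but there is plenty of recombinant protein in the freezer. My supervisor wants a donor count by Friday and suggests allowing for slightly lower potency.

A quick calculation with a discounted effect would have me recruiting donors to detect what may be nothing. Suppression follows free Cys232, which Zemaira's reducing purification should uncap. Our recombinant stock could be thiol-poor, like Prolastin, and ATP assays cannot reassure me because their ranking runs backwards.

I'll buffer-exchange it, measure thiols fluorimetrically, and divide blank-corrected thiol molarity by protein molarity, with new Zemaira alongside. If it is thiol-poor, I'll assume no effect and keep it only as a comparator. With evidence this sparse, my donor count must come from piloting the thiol-rich lot.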